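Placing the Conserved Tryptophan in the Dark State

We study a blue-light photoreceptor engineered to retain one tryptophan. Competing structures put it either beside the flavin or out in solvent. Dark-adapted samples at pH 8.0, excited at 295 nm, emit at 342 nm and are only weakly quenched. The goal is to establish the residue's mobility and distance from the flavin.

1. Measure a tryptophan-free mutant under matched conditions first. Tyrosinate can form at pH 8, absorb at 295 nm and emit at 340-345 nm, distorting both peak and quenching. If the mutant barely emits, skip to step 5.
2. Titrate its 295 nm absorbance alongside free tyrosine. A pKa near 8 only suggests tyrosinate, so exclude impurities, unfolding and flavin changes.
3. Label the site, since subtracting the mutant is inexact. Wash a tryptophan auxotroph culture, starve it for about 30 minutes, add 7-azatryptophan and induce.
4. Use 310 nm excitation and 380 nm detection to isolate the label. Require normal photocycle kinetics and no band from unlabelled protein.
5. Fit anisotropy to r(t) = r₀exp(−t/θ), because θ near 1 ns distinguishes local motion from protein tumbling.
6. Obtain E = 1 − τDA/τD from lifetimes with and without flavin, then R = R₀(1/E − 1)^(1/6), where R₀ is the half-transfer distance. Check enhanced flavin emission, since flavin removal can alter structure. Give a range for an immobile residue, because the usual R₀ assumes free rotation.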